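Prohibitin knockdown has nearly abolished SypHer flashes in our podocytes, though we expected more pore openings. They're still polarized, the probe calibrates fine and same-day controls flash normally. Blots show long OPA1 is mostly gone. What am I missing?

The loss of long OPA1 is probably your explanation. Prohibitin depletion activates OMA1, which cleaves long OPA1, and long OPA1 helps turn a depolarization into a flash independently of its role in fusion. SypHer reports the matrix alkalinization that accompanies a brief depolarization, so it isn't a direct count of pore openings. Your cells could be depolarizing just as often, or more, without producing the pH signal. This may not hold in every cell type, so check it in your podocytes.

Two other causes are worth considering. Prohibitin loss can impair respiration enough to prevent the pH response while resting potential holds up, sometimes through reversed ATP synthase. Fragmentation also confines each event to a tiny mitochondrion that your detection may miss, so check a few movies by eye.

I'd first record SypHer together with 10 to 20 nM TMRM, at two or more frames per second, and score individual mitochondria. Find events in TMRM alone, then report their frequency and the fraction with a flash, which should be around 90% or more in controls. TMRM drops without flashes mean the pH response is undetectable, whereas losing both suggests the events themselves are rarer. Finish with 1 to 2 µM oligomycin. If the potential collapses, ATP hydrolysis was sustaining it, and you should follow up with oxygen consumption measurements.

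To test causality, knock down OMA1 alongside prohibitin, or express cleavage-resistant OPA1 isoform 1 lacking the S1 site. Keep expression modest, since excess OPA1 can itself fragment mitochondria, and confirm the long form by blot. Even partial recovery of the fraction that flash would implicate OPA1 processing, while continued silence with poor respiration would point to a separate respiratory defect. Include a second siRNA or an RNAi-resistant prohibitin rescue for specificity.

For your original pore question, use calcein-cobalt quenching with and without 1 µM cyclosporin A, backed by calcium retention in permeabilized cells. Cyclosporin also affects podocyte actin through calcineurin, so confirm any effect with NIM811 or cyclophilin D knockdown.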